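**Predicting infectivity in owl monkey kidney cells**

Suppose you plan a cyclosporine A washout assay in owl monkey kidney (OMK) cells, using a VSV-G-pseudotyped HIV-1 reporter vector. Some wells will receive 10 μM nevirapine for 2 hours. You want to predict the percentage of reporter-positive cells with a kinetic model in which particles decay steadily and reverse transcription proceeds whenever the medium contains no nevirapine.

Infectivity after a pulse depends on reverse transcription resuming, which reversible binding does not guarantee. After 4 hours of 10 μM nevirapine, this vector's cDNA synthesis in 293T cells stays suppressed despite a medium change, and OMK infectivity recovers incompletely. A pulse that long calls for measuring recovery by qPCR first.

Here, however, the pulse lasts 2 hours and only OMK infectivity is being predicted. For that purpose, a model combining immediate restart with particle decay performs satisfactorily. Use the model as planned.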